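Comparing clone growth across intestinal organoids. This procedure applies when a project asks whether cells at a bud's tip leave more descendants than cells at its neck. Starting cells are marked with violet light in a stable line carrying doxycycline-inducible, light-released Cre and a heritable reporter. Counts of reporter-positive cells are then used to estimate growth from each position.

Counts reflect ancestry only when light actually caused the recombination.

1. Use full-length Cre with an unblocked N-terminus, followed by one PhoCl and two ERT2 domains, because one cleavage then detaches both anchors. Placing PhoCl-ERT2 cages on both sides can give photoconversion without any clones.
2. Induce for just 24 hours, titrating from about 50 nM doxycycline, then wash and illuminate promptly. Surplus protein creates false clones in darkness.
3. Check induced, unlit organoids after five to six days before estimating growth, because leak emerges slowly and this design has had little independent testing.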